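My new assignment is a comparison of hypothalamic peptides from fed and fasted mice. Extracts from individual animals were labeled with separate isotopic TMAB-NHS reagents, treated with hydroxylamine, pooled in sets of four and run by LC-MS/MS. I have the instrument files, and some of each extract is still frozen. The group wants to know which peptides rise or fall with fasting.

My first instinct is to divide fasted by fed and sort, but that assumes each reagent leaves the same share of a peptide at its expected mass. TMAB-NHS preparations can contain impurities that put iodine on Tyr and His or a cyano group on Cys. A dirtier reagent on a fed sample would look like an increase with fasting. The hydroxylamine only strips tag esters from Tyr and leaves iodine in place. Rescaling a channel won't help when only certain sequences suffer.

I'll start with a fresh search, placing TMAB on N-termini and Lys and using no enzyme restriction, since these peptides are endogenous. Alongside our usual modifications, I'll allow Met oxidation, +125.897 and +251.793 Da on Tyr and His, and +24.995 Da on Cys. Each match needs the right tag count for its free amines, a sensible charge, and mostly b or y ions among its strong fragments.

Then comes the decision that counts most. Anything containing Cys, Tyr or His leaves the quantitative table, however interesting it looks. It's tempting to delete just the modified rows, but the ordinary peak is the one that lost material, and I may never see where it went. This will cost me the enkephalins, which contain Tyr. I'll list them as not assessed and suggest a label-free run.

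For the survivors, I'll calculate fasted/fed ratios and look for agreement across animals. I'll also relabel the frozen extracts with the tags reversed. A biological change should stay with the mouse, whereas an artifact will move with the reagent.

I don't know that our lots have this problem, and it hasn't been shown for every lot. I'll split one extract across all four tags and compare the spread of ratios in the dropped and kept groups. The dropped peptides return only if the channels agree and side products are negligible.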